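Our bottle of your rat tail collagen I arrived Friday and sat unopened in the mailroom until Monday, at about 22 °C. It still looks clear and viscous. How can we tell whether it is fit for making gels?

It is very likely fine. Rat tail collagen in dilute acid generally tolerates a weekend at 22 °C, well below the mid-thirties where it denatures quickly, and remaining clear and viscous is a good sign. Put it at 2 to 8 °C, do not freeze it, and run one small gel test before committing valuable cells.

Once the bottle is cold, prepare 0.5 to 1 ml on ice at your working concentration, or at 2 to 3 mg/ml. Use one tenth of the final volume of 10× PBS, the required collagen, enough NaOH to reach pH 7.2 to 7.4, and cold water to volume. Mix without making bubbles and incubate at 37 °C for 30 to 60 minutes. It should form a uniform, slightly cloudy gel that stays put when the tube is inverted and remains intact under PBS overnight. If it does, use the bottle as normal. Where stiffness or fibril structure matters, compare it alongside a trusted bottle, allowing for some variation between lots.

Should the gel be weak or runny, check the pH and your dilution against the concentration stated for that lot, then repeat with fresh NaOH, since neutralization is the usual culprit. If it fails again, send us the lot number, order details and a photograph of the test so that we can look into a replacement.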